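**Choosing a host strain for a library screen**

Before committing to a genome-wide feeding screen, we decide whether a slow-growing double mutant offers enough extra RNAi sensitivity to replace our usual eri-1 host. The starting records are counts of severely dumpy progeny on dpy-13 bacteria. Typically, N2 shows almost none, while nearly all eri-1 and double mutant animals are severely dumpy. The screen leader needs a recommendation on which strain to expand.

The telling detail is the weak N2 response. It suggests that eri-1 may only narrowly clear the threshold for a severe phenotype, despite its nearly perfect score.

1. Equalize the densities of dpy-13 and empty-vector cultures, so that volume reflects dose.
2. Pilot eri-1 on 100%, 85%, 75%, 67% and 50% RNAi culture. Near a threshold, one-third vector can eliminate most of a response, and serial halving may make both hosts look equally unresponsive. This range rests on sparse evidence from another clone, so extend it downward if penetrance remains high at 50%.
3. Select the highest dose leaving about 5–20% severely dumpy. A better host can only score higher, so a half-maximal baseline is unnecessary.
4. Score the double and both parents on a single plate batch, because slight dose differences matter on a steep curve. Include vector-only plates to reveal existing differences in body shape.
5. Readjust the dose if all strains score near either extreme, since such a tie says nothing.
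6. Recommend switching only if the double beats both parents and a second weak clone agrees, which guards against a target-specific effect.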